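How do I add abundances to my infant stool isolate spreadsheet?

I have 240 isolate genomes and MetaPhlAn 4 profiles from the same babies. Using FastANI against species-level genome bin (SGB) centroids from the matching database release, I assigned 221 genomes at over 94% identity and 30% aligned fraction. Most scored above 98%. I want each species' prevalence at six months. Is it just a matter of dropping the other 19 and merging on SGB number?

Your two SGB columns were produced in different ways: one by whole-genome similarity, the other by marker detection. They can disagree for every isolate in a bin, despite 98% identity and a matching release. That species would then look absent or inherit another's prevalence.

Keep the 19 for now and test all 240. Generate reads from each genome separately with ART, using tenfold coverage and your stool read length. Feed them to MetaPhlAn with the version, database and parameters unchanged. Each should return one dominant SGB. If several are substantial, suspect contamination or ambiguous markers.

Now cross-tabulate the calls against your FastANI labels. Agreements stand, bins that uniformly receive a different label take that label, and split bins get decided isolate by isolate. Any of the 19 that MetaPhlAn identifies can join under its label, and the rest are excluded.

Keep both original columns beside your final choice, and preserve suffixes such as "_group" when merging. If an assigned isolate is invisible in its own reads, report its prevalence as unknown. This aligns your tables, though it cannot tell you which classification is right.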